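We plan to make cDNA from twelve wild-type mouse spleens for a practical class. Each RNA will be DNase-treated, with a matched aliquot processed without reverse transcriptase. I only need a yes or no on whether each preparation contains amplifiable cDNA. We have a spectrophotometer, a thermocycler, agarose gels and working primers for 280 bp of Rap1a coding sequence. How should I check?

Genomic carryover is the usual fear, but your untranscribed aliquots will expose it.

A subtler matter is that a PCR test recognises its product by size, and molecules of equal size get counted as one. Mouse Rap1a has two transcribed retrocopies, spliced messages that have settled back into the genome. They can contribute to its band, exaggerating expression or making a real knockout look positive.

That misleads you only if you need to know which locus made the RNA. You are asking whether RNA became amplifiable cDNA, and a retrocopy's transcript shows that equally well.

Use your primers for about 30 cycles on each pair, with a water blank. Pass every preparation that gives the 280 bp band while its no-RT partner stays empty.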